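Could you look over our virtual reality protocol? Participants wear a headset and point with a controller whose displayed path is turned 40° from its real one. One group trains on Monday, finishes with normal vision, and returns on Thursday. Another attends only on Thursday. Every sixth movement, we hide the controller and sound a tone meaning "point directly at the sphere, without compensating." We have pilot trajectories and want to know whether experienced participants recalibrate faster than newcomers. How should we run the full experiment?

I would replace the tone trials and change what your newcomers do on Monday.

Your experienced group will remember where to point almost immediately, while newcomers are still working it out. Anyone who occasionally fails to switch at the tone carries some aiming into your measure. The group difference is then roughly the true recalibration difference plus the leaked fraction times the aiming difference. That can favor experienced people even if they recalibrate less. The evidence for leakage is indirect, but an early pilot advantage that disappears as performance converges would be a warning.

First, remove the switching. Fix the displayed path 15° off the sphere for 80–100 cycles of four targets. Tell everyone that they cannot steer it and should ignore it while pointing straight. If you need to allow strategies, keep your rotation, collect intended aim before every movement in every exposure, and calculate hand angle minus reported aim.

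Second, close each exposure with about ten cycles of straight pointing without feedback. Keep the delay beforehand identical, because a minute spent adjusting the headset costs about a quarter of the adaptation.

Third, clear Monday's learning. Reverse the fixed offset until median hand angle holds within 5° of the sphere for six cycles, then provide at least thirty normal cycles. With the rotation, provide at least as many normal cycles as training cycles. Insert one-minute rests to reveal any rebound.

Fourth, bring newcomers in on Monday for the same amount of normal-vision practice. Such feedback dampens later adaptation by a few degrees, which you could otherwise blame on training.

Finally, specify cycles 3–7 and the last ten in advance, test in both directions, and run a cluster permutation test across the curves. In the fixed-path version, verify stable reaction times and aftereffects near late-learning levels, and ask whether anyone re-aimed.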